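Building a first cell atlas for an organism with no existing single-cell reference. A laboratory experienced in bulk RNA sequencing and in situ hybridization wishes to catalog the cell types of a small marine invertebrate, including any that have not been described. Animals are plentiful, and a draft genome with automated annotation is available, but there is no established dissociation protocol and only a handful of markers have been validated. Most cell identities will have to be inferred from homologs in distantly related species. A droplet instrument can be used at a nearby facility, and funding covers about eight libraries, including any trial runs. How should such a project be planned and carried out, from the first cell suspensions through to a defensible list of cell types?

Start with dissociation, which you can optimize without spending libraries. Compare enzymes in calcium- and magnesium-free seawater, aiming for 85% viability and few attached pairs under the microscope. Seawater salts inhibit reverse transcription, so load in a compatible isotonic buffer, falling back on ACME fixation or nuclei.

Meanwhile, extend 3' gene annotations using bulk RNA sequencing. Spend two libraries piloting cells versus nuclei, four on independent replicates of about 8,000 cells, and two on underrepresented tissues. Genes abundant in bulk but missing from the atlas flag lost populations.

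Filter gently, remove doublets and ambient RNA, and propose identities using OrthoFinder and SAMap, treating homology as a hypothesis. Attached neighbors can push doublets above the instrument's quoted rate, so suspect any cluster that matches the average of two others and lacks its own markers. Accept types that recur across replicates and localize by in situ hybridization with two or three markers in the same cells. Name unfamiliar ones by their markers, and list unvalidated clusters as provisional.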